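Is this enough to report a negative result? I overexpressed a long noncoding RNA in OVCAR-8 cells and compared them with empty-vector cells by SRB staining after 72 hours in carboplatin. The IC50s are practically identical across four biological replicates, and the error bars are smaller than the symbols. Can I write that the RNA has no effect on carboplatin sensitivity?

The 72-hour exposure stands out. Carboplatin kills slowly, so SRB probably stains doomed cells along with survivors, potentially hiding even tenfold resistance. Small error bars cannot exclude a bias shared by every replicate.

Compare 72 and 120 hours side by side, three independent times, adding lower doses and keeping untreated wells growing. Normalize each line to its own untreated wells, then calculate IC50(overexpressing)/IC50(vector) for each duration. Evidence for masking is limited, so let that comparison decide. Meanwhile, write: "We detected no difference at 72 hours and did not test longer exposures."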